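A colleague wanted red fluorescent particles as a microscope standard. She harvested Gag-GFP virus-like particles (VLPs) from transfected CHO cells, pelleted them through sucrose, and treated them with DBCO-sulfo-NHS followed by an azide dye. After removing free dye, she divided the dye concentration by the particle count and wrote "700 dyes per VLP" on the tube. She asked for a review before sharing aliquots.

That number may belong to co-purified extracellular vesicles, which can take nearly all the dye despite budding from the same cells. CHO material needs its own check. Obtain the vesicle fraction, f, as 1 − GFP-positive/total particles. Label mock-transfected vesicles, matching culture history, vesicle concentration and chemistry, to get their dyes per particle, E. With M as her average minus a no-DBCO control, each VLP carries about (M − fE)/(1 − f). If fE matches M within error, vesicles alone explain her signal. Before sharing, image both colours and count what fraction of green particles are red.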